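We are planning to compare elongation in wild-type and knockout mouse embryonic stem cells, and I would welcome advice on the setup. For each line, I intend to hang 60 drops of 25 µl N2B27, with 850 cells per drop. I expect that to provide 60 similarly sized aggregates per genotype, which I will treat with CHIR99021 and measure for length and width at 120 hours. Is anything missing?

What stands out is that your drops contain serum-free N2B27. With serum and LIF you would get a single aggregate, but in this medium you should expect several of different sizes within two days. Since size affects how an aggregate develops, differences in starting size could be mistaken for an effect of the knockout.

Move both lines into non-adherent, round-bottomed 96-well plates, which give one aggregate per well. Their superiority over drops is not established on equal terms, but they are the best bet when number and size matter.

Count each suspension and dilute it to 7,500 cells per ml, so that 40 µl delivers 300 cells. Treat that as a starting point, adjustable within 200–800, since large aggregates lose organisation or produce several outgrowths.

Image the wells at 48 hours to see whether diameters really match within and between lines. Then apply CHIR99021 until 72 hours, return to plain N2B27 and keep the aggregates apart until you measure them.

Set up 60 wells per genotype in place of the drops.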